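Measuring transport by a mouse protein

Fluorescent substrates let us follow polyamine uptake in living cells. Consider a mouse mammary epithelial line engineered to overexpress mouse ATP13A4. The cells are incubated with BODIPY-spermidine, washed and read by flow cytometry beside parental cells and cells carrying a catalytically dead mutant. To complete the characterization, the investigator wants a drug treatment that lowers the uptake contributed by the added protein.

Pretreat for 30 minutes with 10 µM methylglyoxal bis(guanylhydrazone), or MGBG, a spermidine analog that competes for uptake. The customary inhibitor, benzyl viologen, can lower native uptake in one line yet leave uptake driven by overexpressed ATP13A4 unchanged in another, making an active transporter look idle. MGBG should dim the wild-type overexpressers, perhaps incompletely, while barely affecting parental or mutant cells. Check viability, because overexpression sensitizes cells to it. MGBG is not specific to ATP13A4, and the evidence comes from one cell background, so pilot both compounds in the mouse line.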